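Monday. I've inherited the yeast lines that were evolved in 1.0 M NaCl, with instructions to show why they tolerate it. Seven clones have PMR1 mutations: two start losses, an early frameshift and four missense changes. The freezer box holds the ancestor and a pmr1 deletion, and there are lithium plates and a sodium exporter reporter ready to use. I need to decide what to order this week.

The ready-made deletion tempts me, but these sequences don't prove complete loss. It could be salt sensitive while the evolved alleles confer resistance, and I'd wrongly drop PMR1. Lithium and the reporter won't protect me, since both could agree despite that reversal.

I'll order repair templates for an exact start loss, the frameshift and one missense change, and edit the ancestor's own locus. Then I'll spot the reconstructions beside the ancestor and evolved clones, with and without 1.0 M NaCl. Matching the evolved clone will show sufficiency. The deletion comes along only for comparison.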